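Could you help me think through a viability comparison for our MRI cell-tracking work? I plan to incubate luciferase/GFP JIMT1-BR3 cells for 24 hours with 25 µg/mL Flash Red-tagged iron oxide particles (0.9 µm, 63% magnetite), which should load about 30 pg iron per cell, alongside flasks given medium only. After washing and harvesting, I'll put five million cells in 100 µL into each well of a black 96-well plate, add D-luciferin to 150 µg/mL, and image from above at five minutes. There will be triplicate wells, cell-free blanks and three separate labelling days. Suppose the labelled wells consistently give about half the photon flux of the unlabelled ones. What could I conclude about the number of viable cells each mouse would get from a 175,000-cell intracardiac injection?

My first thought is that half the light might mean half the viable cells, but I need to work out what the light passes through. Five million cells at 30 pg each put 150 µg of iron in 100 µL, or 1.5 mg/mL. That is about 2 mg/mL of magnetite in a layer roughly 3 mm deep, which will be a visibly dark brown suspension.

Is that enough to halve the signal? Spread over about 0.32 cm², it gives roughly 0.65 mg of magnetite per square centimetre. Magnetite absorbs strongly across the luciferase emission band, at very roughly several thousand to ten thousand square centimetres per gram, so I get an optical depth of several. Halving the output of a uniformly glowing layer needs only about 1.6. Photons from deeper cells will therefore be absorbed by the cells above, and settling won't remove that shielding. Absorption could explain the entire deficit. Cell-free blanks cannot correct for it, and it would recur on every labelling day.

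I also wonder about oxygen and luciferin supply at fifty million cells per mL. Both groups face that limitation, but it could make flux less than proportional to viable number, which further weakens the comparison.

I therefore couldn't conclude that each mouse gets only 87,500 viable cells, and I wouldn't double the dose. The likeliest explanation is optical attenuation, with viability close to that of the unlabelled cells, although this assay cannot establish it. I would count the actual injection suspension with a dye exclusion method, taking care not to mistake brown cells for trypan-positive ones, and set the dose at 175,000 viable cells. To confirm the artefact, I would add 150 µg of iron as free particles to unlabelled cells just before imaging, and compare both groups at around 10,000 cells per well, where the gap should largely close.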